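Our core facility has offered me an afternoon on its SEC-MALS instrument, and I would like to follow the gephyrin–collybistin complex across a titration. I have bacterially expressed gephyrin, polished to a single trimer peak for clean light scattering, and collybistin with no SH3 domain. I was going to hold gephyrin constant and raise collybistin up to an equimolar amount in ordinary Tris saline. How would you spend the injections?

Spend them on gephyrin's oligomeric state and on lipid before varying the ratio. The detector sees only what survives the column, and your titration will probably show free proteins throughout. SH3 removal alone does not produce a stable complex with trimers.

Polishing removed the higher oligomers, around 1.2 MDa, which can assemble without additives. Get those back and prepare four mixtures with collybistin: trimers, trimers plus lipid, oligomers, and oligomers plus lipid. Expect no detectable complex from the first, some from the middle two, and most from the last.

For lipid, take up dried Folch I brain extract in 1% dodecyl maltoside. Use about 17 µM of lipid and of each protein, allow 30 minutes on ice, and spin. Equilibrate Superose 6 in reducing Tris (pH 7.5, 150 mM NaCl), with 0.01% detergent for micelle samples. Inject each protein alone with micelles too.

The assembly elutes in the void, where unresolved particles and bound lipid complicate scattering, so do not infer stoichiometry there. Few conditions have been explored, so confirm co-elution on a gel.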